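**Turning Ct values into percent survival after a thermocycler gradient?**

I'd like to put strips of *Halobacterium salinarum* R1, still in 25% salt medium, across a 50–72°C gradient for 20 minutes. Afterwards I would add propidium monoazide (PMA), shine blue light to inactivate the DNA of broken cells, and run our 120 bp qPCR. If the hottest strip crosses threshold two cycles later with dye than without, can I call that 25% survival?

**Best answer:** No. PMA used that way has only a weak effect on heat-killed R1, so true survival could be far lower. Brine works against the dye, yet even in reduced salt you need both EDTA and a longer product to reach about ten cycles of suppression.

Spin down the cells and gently take them up in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Don't go lower on NaCl. Add EDTA to 5 mM and allow 10 minutes, checking that live rods turn round. Dose half with 50 µM PMA. Leave both portions dark for 10 minutes, then rock them on ice for 40 minutes, 0.5 cm from 470 nm LEDs. Lyse in water and use primers spanning 579 bp of the 16S gene.

Try this first on unheated cells and on cells given 70°C for 10 minutes. The dye should shift the former by almost nothing and the latter by ten cycles or more. Since heated survivors might be fragile, also compare live/dead staining before resuspension and after EDTA. When those checks pass, read your gradient against known live/killed mixtures.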